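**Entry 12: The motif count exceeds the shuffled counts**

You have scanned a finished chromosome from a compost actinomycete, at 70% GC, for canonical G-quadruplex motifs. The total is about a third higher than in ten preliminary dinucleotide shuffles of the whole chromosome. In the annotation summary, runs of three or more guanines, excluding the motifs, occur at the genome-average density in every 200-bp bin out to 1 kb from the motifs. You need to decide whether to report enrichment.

**Diagnosis.** A whole-chromosome shuffle misleads when motifs sit inside broad G-rich patches, as they often do in low-GC genomes. Such patches generate many motifs by chance. Shuffling disperses their guanines, which lowers the expectation and creates an apparent excess. In that situation, the claim has to rest on randomization within 1-kb windows.

The sign of those patches is a raised density of guanine runs around the motifs. Your summary shows average density from the nearest bin to the farthest, as is typical at high GC. There are no surrounding patches for the shuffle to erase, so continue with the chromosome-wide comparison.

**Procedure.**

1. Generate about 1,000 randomized chromosomes, each preserving the original dinucleotide composition. Ten are too few, since they cannot give a p-value below 1/11.

2. Scan both strands of the real and randomized sequences, using the same motif definition and the same rule for overlapping matches.

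3. Calculate p = (1 + randomizations with at least the observed count)/(1 + total randomizations).

4. Express the size of the effect as log2((observed + 0.5)/(null mean + 0.5)), and give the observed count and null mean beside it.

5. Find motifs whose sequence appears more than once. Repeat the comparison counting each only once, to see whether copies of a repeat supply the excess.

**Reporting.** If the excess is significant and holds after step 5, report that the chromosome is enriched in predicted canonical motifs relative to its dinucleotide composition. Include the flat flanking profile, because it supports your choice of null. The result does not show that the motifs fold in cells or are under selection. Testing selection would require aligning orthologous regions from close relatives and comparing the retention of guanine runs inside and outside motifs.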